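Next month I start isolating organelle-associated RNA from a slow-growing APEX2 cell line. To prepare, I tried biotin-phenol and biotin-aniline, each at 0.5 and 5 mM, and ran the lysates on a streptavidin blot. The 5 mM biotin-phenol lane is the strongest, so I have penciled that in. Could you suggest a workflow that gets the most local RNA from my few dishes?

Change your choice to 5 mM biotin-aniline. Both probes recover more RNA at 5 mM than at 0.5 mM, but biotin-phenol does so with substantially more off-target capture, whereas biotin-aniline keeps its selectivity. Your blot reports tagged protein and cannot reveal that difference.

Give the probe 30 minutes at 37°C, which should barely affect viability. Follow with 10 seconds of 1 mM peroxide and three rounds of quencher (10 mM ascorbate, 10 mM azide, 5 mM Trolox). Go straight to extraction, DNase treatment and streptavidin beads.

Evidence outside HEK293T is lacking, so spare two wells for low and high biotin-aniline. For a local and a remote transcript, calculate percent recovery as 100 × k × 2^(Ct_input − Ct_enriched). Assay equal cDNA fractions, and take k as input mass reverse transcribed ÷ pulldown mass ÷ fraction of eluate reverse transcribed. Commit your dishes to 5 mM if local recovery increases and the local-to-remote ratio is preserved. If the enzyme faces the cytosol, sequence an identically treated cytosolic APEX2 reference too.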